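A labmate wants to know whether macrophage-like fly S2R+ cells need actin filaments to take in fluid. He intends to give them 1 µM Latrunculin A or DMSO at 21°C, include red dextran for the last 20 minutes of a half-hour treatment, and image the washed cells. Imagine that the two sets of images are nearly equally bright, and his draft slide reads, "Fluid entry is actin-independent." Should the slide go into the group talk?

Reading a single long pulse as entry is routine, but it ignores the dextran that has already left. These cells can lose about 40% of a preloaded signal in 5 minutes. Latrunculin A inhibits that exit as well as entry, so similar brightness can conceal an entry defect of more than half.

He should repeat the experiment with a 1-minute pulse beside the long one, at 1–2 mg/mL dextran, keeping the half-hour total exposure. If a deficit appears early and then fades, he should judge entry from the short pulse and follow dextran loss from preloaded cells. The slide should wait for those results.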